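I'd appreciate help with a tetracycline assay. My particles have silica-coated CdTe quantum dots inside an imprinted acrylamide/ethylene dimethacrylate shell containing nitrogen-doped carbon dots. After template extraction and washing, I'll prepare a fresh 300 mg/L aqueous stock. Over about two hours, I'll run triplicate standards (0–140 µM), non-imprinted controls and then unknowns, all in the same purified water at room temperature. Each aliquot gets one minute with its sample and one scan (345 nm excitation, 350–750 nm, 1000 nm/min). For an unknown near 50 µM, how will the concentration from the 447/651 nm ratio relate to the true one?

The calibration will transfer to the unknown provided that the same tetracycline concentration produces the same ratio in both. Here the solvent, particle stock, temperature and timing all match.

Binding might be incomplete after one minute, and the scan reaches 651 nm about 12 seconds after 447 nm. However, every aliquot has the same delays, so both effects are built into the curve. Tetracycline also absorbs appreciably at 345 nm, with an absorbance of roughly 0.7 per centimetre at 50 µM. This attenuates excitation of both emitters and largely cancels in the ratio, and any remainder is shared by the standards.

Drift in the stock would not cancel, because the unknowns are read last. It would require appreciable leaching or oxidation within two hours, which is unlikely for washed, crosslinked particles with silica-protected CdTe in pure water. Settling mostly changes both bands together, and each aliquot is illuminated only once.

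With the stock resuspended before sampling, the calculated concentration should agree with the true value, near 50 µM, within ordinary calibration error.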